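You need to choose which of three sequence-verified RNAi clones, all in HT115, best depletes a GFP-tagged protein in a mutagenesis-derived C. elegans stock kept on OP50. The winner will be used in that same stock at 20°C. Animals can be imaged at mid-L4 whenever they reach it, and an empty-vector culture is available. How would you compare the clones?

Model answer: The usual worry is a wrong insert, but these clones are sequenced.

An old stock is entering new conditions, where its own defects might be mistaken for an experimental effect. Some fly cell lines similarly show a lag that resembles clock timing, probably for want of a nuclear transport factor. In worms, a background mutation in the copper importer chca-1 is nearly silent on OP50 but severely slows growth on pure HT115.

To mislead, however, such a defect must be attributed to a gene or upset a fixed schedule. This question involves neither. All groups share the stock and bacterial host in which the winner will be used, so the ranking holds even if all grow slowly. Feed the clones and empty vector in parallel, image mid-L4 animals at identical settings, and choose the clone leaving the least fluorescence.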